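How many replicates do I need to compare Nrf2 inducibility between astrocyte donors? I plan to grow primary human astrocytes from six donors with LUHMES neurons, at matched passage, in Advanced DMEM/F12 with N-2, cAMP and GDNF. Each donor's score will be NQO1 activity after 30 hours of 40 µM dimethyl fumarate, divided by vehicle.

Your score assumes that the denominator is unstimulated. When the culture provides its own stimulus, such ratios collapse towards one. Sensitised immune reporter cells, for example, light up without added ligand, probably by detecting sugars already around them. Your background stimulus is the medium, and you could end up ranking donors on noise.

Advanced DMEM/F12-based medium can drive astrocytic Nrf2 so high that Keap1-directed drugs like yours add roughly nothing in co-culture. The cause is unknown, but the rise persists without cAMP, GDNF or neurons, and replication won't undo it. Evidence across donors is lacking, so test each donor's astrocytes with drug and vehicle in maintenance medium, your medium and Neurobasal/B-27. Pick a base with low background and retained induction, verify differentiation and response in co-culture, and use that variance to size the study.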